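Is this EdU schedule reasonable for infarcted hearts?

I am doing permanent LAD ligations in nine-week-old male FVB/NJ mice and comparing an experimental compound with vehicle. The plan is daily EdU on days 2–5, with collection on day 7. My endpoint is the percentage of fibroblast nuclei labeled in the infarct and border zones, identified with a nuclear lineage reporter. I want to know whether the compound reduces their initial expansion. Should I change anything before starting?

Your schedule is suitable. First-week injections become a problem when the target is cardiomyocytes. In this mouse model, their DNA synthesis appears to peak around days 12–15, and because each EdU dose is available only briefly, early dosing picks up about a tenth as much or less.

You are counting fibroblasts, however. Interstitial proliferation is strongest during the first week, so days 2–5 cover the expansion you care about. Moving later would miss much of it.

Go ahead with the same dose and injection times in both arms, and collect on day 7. Sample matching levels below the ligature and score them blind to treatment. For each zone, calculate 100 × EdU-positive reporter-positive nuclei / all reporter-positive nuclei. Include shams to establish the resting level, and compare compound with vehicle using one value per mouse per zone.

Record fibroblast nuclei per unit area too. A lower labeled fraction indicates less DNA synthesis during those days, while density helps you judge whether fewer fibroblasts actually accumulated.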